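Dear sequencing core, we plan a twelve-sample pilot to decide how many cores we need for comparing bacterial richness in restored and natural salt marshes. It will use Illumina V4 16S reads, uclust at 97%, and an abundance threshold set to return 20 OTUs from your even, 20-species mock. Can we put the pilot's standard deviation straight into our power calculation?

That figure will inherit a threshold chosen using only easily detected members. Such thresholds selectively remove whatever is real but hard to see. In vaccine screening, for example, requiring visible assembly into particles can eliminate constructs that immunize well.

Here the exclusions would be rare marsh bacteria. Harsh filtering can make richness look more repeatable while removing much of it, so you could budget too few cores, or power the study for common taxa alone.

Please settle the processing first, without raising the threshold to suit our mock. Drop OTUs with one or two reads overall and start at 0.005% of total reads. Review the marsh samples blind at several cutoffs, easing the filter if convincing, locally abundant OTUs disappear. Should the mock remain several-fold too rich, we will check for chimeras and contamination and rerun with UPARSE, mothur or a denoiser, which usually avoid the hundreds of artefacts uclust can leave. Then rarefy that table and take your standard deviation from it.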